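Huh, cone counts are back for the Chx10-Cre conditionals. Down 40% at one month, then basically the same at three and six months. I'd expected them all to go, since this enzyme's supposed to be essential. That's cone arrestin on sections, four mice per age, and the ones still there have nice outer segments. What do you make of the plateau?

My best bet is that the surviving cones never lost the gene. Chx10-Cre is known for mosaic expression, so an early loss followed by a plateau of healthy cones is what you'd expect if the deleted cells died and the escapers carried on. The enzyme could still be essential.

The quickest check is to look at where the survivors are. Go back through your sections, then stain a few flat mounts for cone arrestin and S-opsin, marking dorsal before enucleation. Irregular patches of normal density beside depleted ones, differing between eyes, suggest mosaicism, although fine intermingling can hide it.

The deciding experiment is to test the survivors directly at three months. Co-stain for the enzyme if you have a good antibody, or use BaseScope against the floxed exon, with Cre-negative littermates on the same slide. Failing that, sort cones and measure the intact allele by qPCR. Whole retina won't answer it, since cones are only about 3% of photoreceptors, and a Cre reporter is only supporting evidence because it may recombine more readily than your allele.

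If the survivors really are deleted, the next possibility is that only some cones need the enzyme. A consistent dorsoventral gradient of loss would point that way, and I'd then look for a paralog in the spared region. Alternatively, the requirement may be developmental, with cones that get through that window managing without it. Counts at P0, P7 and P14, using RXR gamma at the early ages, would separate cones that were never made from those that died.

If it is mosaicism, moving to flox/null can improve deletion where Cre is weak, but won't help cells that never express it. For that I'd switch to a cone driver such as HRGP-Cre, which also tests whether the requirement is cell autonomous. I'd stain your spare sections before starting any crosses.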